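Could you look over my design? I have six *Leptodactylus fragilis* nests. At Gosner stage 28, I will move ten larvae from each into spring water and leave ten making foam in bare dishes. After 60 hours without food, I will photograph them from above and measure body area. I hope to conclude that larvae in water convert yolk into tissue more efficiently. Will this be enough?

No, your photographs can establish only a size difference. After two days in apparently clean water, larvae of this stage are larger, show no visible yolk, and have guts full of brown material, with signs of feces. Their foam-building siblings are still packed with yolk. The aquatic larvae probably swallow something, although the material could be their own waste. Faster yolk use probably contributes to their growth, but any nourishment from the water would inflate their apparent efficiency.

Add views from below for both groups, at the split and at matched ages within the first two days. Record yolk and other gut contents separately, and note whether the size gap comes before the brown material.

For efficiency, collect siblings at those same times and weigh dried yolk and dried bodies separately. Divide body mass gained by yolk mass lost, using only samples taken before anything but yolk appears in the gut. If you have no such interval, report larger size in water and name both yolk use and incidental feeding as possible contributors.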